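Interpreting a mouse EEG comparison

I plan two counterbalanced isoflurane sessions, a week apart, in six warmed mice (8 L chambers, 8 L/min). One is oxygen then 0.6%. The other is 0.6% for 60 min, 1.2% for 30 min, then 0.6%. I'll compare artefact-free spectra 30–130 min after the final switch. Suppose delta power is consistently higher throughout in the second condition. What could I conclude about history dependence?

We approach 0.6% from below in one session and from above in the other, so any lag in drug level won't cancel. Could that explain the extra delta? Our chamber's time constant is 8 L divided by 8 L/min, or one minute, and a mouse's brain follows inspired isoflurane within a few minutes. Fat releases drug more slowly, but ventilation clears most of that trickle before it reaches the brain. We would need a meaningful concentration gap lasting from 30 to 130 minutes, whereas any remainder should be small and shrinking. A difference that persists throughout fits washout poorly.

What else differs? In the second condition, our mice have had both the deeper exposure and 90 extra minutes of isoflurane. Both are forms of anaesthetic history, so this limits which feature we can credit without undermining the comparison. Warming removes the obvious route through progressive cooling, and counterbalancing handles session order.

We can therefore conclude that the EEG at 0.6% depends on prior exposure, with higher delta lasting over two hours after the step down, well beyond what equilibration plausibly explains. This supports a persistent change in brain state, although it doesn't establish permanent bistability or a difference in consciousness. To attribute it specifically to the 1.2% episode, we would add a duration-matched session held at 0.6%. Meanwhile, we can check whether delta drifts upward during the existing 0.6%-only session, which would indicate how much duration alone contributes.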